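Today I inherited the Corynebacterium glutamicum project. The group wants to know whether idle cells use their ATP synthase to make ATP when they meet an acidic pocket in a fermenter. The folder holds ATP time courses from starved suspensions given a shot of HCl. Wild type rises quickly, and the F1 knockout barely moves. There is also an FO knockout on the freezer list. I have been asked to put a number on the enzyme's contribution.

My first instinct is to subtract the knockout, but that assumes it could still make ATP by other routes. A starved F1 deletion can lose substrate-level production too, and would then look flat whatever drives the wild-type rise. Meanwhile, an FO deletion with working metabolism can still respond to acid. I need both, and above all I need to see each strain respond to glucose. Neither sequencing nor colony counts will tell me that.

1. I will confirm that both knockouts lack the wild-type allele, then grow all three strains with matched aeration at a pH they all tolerate.
2. I will starve them for about three hours at 30 °C in 100 mM potassium phosphate, pH 6.9, with 2 mM magnesium sulfate. These are Zymomonas conditions and may need adjusting.
3. I will move each batch into 10 mM phosphate and divide it among a mock, 5 mM glucose, and HCl titrated to lower the pH by 3.5 units.
4. I will record absolute ATP per biomass alongside fold changes, and calculate R(t) = [ATP(t) − ATP(0)]pulse − [ATP(t) − ATP(0)]mock.
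5. I will judge glucose first. Any mutant far below wild type is out as a background. I cannot predict which will pass in this species.
6. For a mutant that passes, R(wild type) − R(mutant) after acid provisionally estimates the ATP requiring intact synthase. I will list its residual rise as unexplained. If neither passes, I will give no number.

As a cross-check, I will assay ATP hydrolysis in washed membranes, including wild type treated with 100 µM DCCD for 30 minutes to inhibit FO. The FO knockout may retain active F1, though hydrolysis would not prove synthesis.

For now, I can tell the group that the rise is consistent with synthase activity, with general metabolic impairment of the knockout not excluded.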